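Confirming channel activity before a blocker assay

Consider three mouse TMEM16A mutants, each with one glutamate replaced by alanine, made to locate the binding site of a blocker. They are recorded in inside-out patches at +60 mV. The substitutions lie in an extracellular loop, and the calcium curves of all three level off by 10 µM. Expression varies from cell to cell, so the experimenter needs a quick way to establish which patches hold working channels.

Use saturating calcium. A different activator is needed when mutations damage the calcium-binding site, because working channels may then stay shut even in 10 mM calcium or strontium. The control must then be the ion least affected by the mutations, whatever its wildtype potency. For TMEM16A this is millimolar cadmium, although it is about 1,000-fold weaker than calcium on wildtype.

These loop mutants, however, reach a plateau by 10 µM calcium. Their calcium sensing works, and cadmium would add nothing.

Record a baseline in calcium-free solution containing EGTA, switch briefly to about 100 µM free calcium, and return to the first solution. Subtract the baseline from the current in calcium. Accept patches whose response reverses and clearly exceeds that of untransfected patches, and proceed with the blocker. Make this check soon after excision, and repeat it after washing out the blocker so that rundown is less easily mistaken for inhibition. Discard silent patches, which may lack channels or may have closed into vesicles.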